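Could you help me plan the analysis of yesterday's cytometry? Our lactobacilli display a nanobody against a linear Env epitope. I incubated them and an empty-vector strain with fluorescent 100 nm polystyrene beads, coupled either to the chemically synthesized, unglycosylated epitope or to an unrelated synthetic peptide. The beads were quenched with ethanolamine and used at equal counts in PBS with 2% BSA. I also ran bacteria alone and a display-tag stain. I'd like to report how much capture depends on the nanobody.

You can use the standard comparison on the files you already have. I first checked what your particles are made of. With enveloped particles from producer cells, an Env-deleted control can be stickier than the test particle, probably because cellular glycoproteins attach to lactobacillus lectins. That calls for 50 mM methyl-α-D-mannopyranoside in the binding buffer. Your beads are polystyrene with synthetic peptides and have no producer-cell glycoproteins, so keep your present buffer.

1. Use the bacteria-only tube to place a positive gate, and hold it fixed across samples.
2. Tabulate the percentage of fluorescent bacteria for each bead type on each strain, and present all four numbers.
3. Calculate capture with the epitope beads by subtracting the empty-vector value from the display value.
4. Take the unrelated-peptide beads at face value as your specificity control. Low, comparable binding on both strains supports recognition of the epitope.
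5. Give the tag-positive fraction alongside capture, since only cells displaying the nanobody can use it to catch beads.

Repeat with independent cultures to estimate variability.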